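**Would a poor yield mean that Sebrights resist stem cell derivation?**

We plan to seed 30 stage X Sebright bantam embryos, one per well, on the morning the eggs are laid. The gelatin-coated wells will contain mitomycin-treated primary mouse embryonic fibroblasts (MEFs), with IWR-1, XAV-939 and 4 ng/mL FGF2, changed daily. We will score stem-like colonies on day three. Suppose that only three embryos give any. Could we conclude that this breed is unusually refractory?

**Best answer**

Most people would ask about deterioration during egg storage, but yours won't be stored.

I'd look at the living support you have borrowed from another species' protocol. Support cells that go by the same general name needn't do the same job, and when they suit the cultured cells badly, the failure is easily blamed on the starting material.

Here the borrowed support is the MEF layer, and the blame would fall on the breed. In this medium, most chicken blastoderm cells differentiate on MEFs, and only about one embryo in ten gives stem-like colonies. Your supposed result could therefore arise with nothing unusual about Sebrights, and you might abandon a workable breed.

Mouse feeders are not interchangeable for this job, so use the STO fibroblast line. Nobody has established why it works better. Inactivate it with 10 µg/mL mitomycin C for two hours, wash, freeze aliquots, and thaw onto 0.1% gelatin the day before seeding. Keep both inhibitors and your present FGF2 dose. Most embryos should then give colonies, though these last only several passages. The evidence comes from a single breed, so seed ordinary layer embryos alongside on the same STO batch. Only if those succeed while the Sebrights fail should you start suspecting the breed.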